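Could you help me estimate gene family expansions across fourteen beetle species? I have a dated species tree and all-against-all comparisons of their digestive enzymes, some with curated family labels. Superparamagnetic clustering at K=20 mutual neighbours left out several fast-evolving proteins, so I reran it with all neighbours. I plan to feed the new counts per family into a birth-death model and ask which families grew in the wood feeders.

Secure the counts first, because misassigned proteins can look like expansions. The rerun added edges to established families too. Their members can account for most new errors, even when the fast-evolving additions are largely correct.

1. Score labelled enzymes separately according to whether both runs clustered them, or the rerun gained or lost them. The change in errors equals the change among shared enzymes, plus errors among gained ones, minus former errors among lost ones. This pattern has had little testing, so your own breakdown matters.
2. Rebuild from K=2. Across the temperature scan, collect clusters that melt without yielding two or more subclusters of at least three members.
3. Lock those memberships, and represent each cluster by its member with the smallest summed distance to the others.
4. Cluster representatives and unassigned enzymes at K=6, repeating at 20, 64 and all neighbours. Check labels each round, since locking retains early mistakes, and stop when additions become unreliable.
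5. Count every assigned enzyme once, under its earliest assignment. Fit your model, and inspect any expansion that appears only in the all-neighbour rerun.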